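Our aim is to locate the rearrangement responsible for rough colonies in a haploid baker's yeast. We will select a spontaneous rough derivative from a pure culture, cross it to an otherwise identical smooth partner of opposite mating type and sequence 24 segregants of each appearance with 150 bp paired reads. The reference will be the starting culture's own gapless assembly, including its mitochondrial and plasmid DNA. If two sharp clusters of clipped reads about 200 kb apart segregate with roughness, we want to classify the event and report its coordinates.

The usual analysis treats trait-linked clipping clusters as breakpoints and joins them through their supporting reads. Its weakness appears when the sample contains sequence absent from the reference. At cattle KIT, one such segment can give linked clusters at both its true position and a distant, intact site. Here, the reference is the complete genome of the starting culture, and neither growth in pure culture nor the matched cross introduces foreign sequence. The reads all have their source in the reference, so we will use the standard analysis.

1. We will trim adapters, align the reads with BWA MEM and mark duplicates. Soft-clipped bases and supplementary alignments will be retained because they carry the junction information.

2. We will call structural variants jointly across all 48 segregants, using split reads, discordant pairs and read depth with the caller's ordinary quality filters.

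3. We will join two clusters when the clipped portions and mates from one align at the other. The split alignments will supply the coordinates.

4. We will classify each event from orientation and coverage. Same-strand pairs with unchanged depth indicate an inversion. Widely separated inward-facing pairs with loss of the intervening coverage indicate a deletion. Outward-facing pairs with increased depth indicate a tandem duplication.

5. We will genotype each segregant as a haploid, using the reads that support the new junctions together with the coverage across the interval.

6. We will tabulate genotype against colony appearance, test the association with Fisher's exact test and rank the events by how closely they follow roughness.

7. We will annotate the genes interrupted by, contained in or adjacent to the leading event.

Two joined clusters that segregate with roughness will be reported as the breakpoints of one rearrangement, with its class and coordinates taken directly from the short reads.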